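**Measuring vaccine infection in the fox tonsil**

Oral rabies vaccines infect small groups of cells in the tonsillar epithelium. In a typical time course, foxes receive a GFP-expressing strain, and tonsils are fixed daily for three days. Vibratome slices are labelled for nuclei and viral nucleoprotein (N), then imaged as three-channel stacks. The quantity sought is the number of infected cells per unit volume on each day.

Counting GFP-positive cells is customary, but it selectively underestimates later infection. Although the markers overlap on day 1, N subsequently accumulates, and some heavily stained cells lack GFP fluorescence.

Use N both to locate foci and to define infection. Count nucleated cells with cytoplasmic staining above unvaccinated and secondary-only controls, and divide by the total volume examined, including uninfected regions. Record GFP afterward as an attribute of each cell. Because the discrepancy is known only qualitatively, report the proportion of N-positive cells without GFP at every time point.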